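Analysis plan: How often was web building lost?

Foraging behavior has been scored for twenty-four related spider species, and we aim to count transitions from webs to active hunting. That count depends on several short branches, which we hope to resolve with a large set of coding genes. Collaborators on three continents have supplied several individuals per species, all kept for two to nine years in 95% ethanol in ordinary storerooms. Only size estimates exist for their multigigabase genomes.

Ancestral states will be reconstructed on a tree built from these specimens' transcriptomes. Despite warm storage, their RNA may supply a few thousand shared orthologs, sparing us new fieldwork, a restrictive bait set, or fragmented genome assemblies. After reserving vouchers, we will blot and cryogenically powder one whole animal per species, isolate RNA with TRIzol (900 µl) and glycogen carrier (8 µl), amplify cDNA from good extracts, and sequence it for assembly. Reliability across specimens remains unmeasured, so the oldest vials go first. Species that fail repeatedly will move to DNA or fresh material.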